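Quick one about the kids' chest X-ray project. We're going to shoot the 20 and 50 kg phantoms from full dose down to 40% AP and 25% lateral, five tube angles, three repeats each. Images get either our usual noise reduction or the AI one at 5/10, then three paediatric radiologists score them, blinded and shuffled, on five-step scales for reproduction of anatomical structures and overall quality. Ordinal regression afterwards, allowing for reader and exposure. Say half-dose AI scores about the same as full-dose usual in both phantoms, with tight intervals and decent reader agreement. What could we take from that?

Let's stand where the phantom stands. It never breathes, wriggles or changes between exposures, so at each angle we are comparing only dose and processing. At half dose it receives half the photons, and relative quantum noise rises by about 40%.

Could the AI cover that noise with invented or distorted anatomy? To mislead us, it would have to do so convincingly across repeats and both sizes, in front of three paediatric radiologists who are scoring specific structures in the same unchanging chests. With moderate denoising and this modest noise increase, that seems unlikely, since appreciable distortion should lower the anatomy scores.

Now we put a child there. She moves, breathes in incompletely and may have a faint infiltrate or a thin pneumothorax line. Normal phantoms can't tell us whether those findings survive processing, which limits how far we extend the result without undermining the comparison.

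So, provided the intervals exclude a loss we would care about, we can conclude that AI at 5/10 preserves rated anatomical reproduction and overall quality at half the dose in these two phantoms, for the projections that matched on this system. That supports a clinical evaluation at about half dose in similarly sized children, checking subtle findings before we change the routine protocol.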